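Under the microscope, the gene regulator YAP1 can fill a nucleus, yet isolated nuclei contain little of it. It washes away during preparation, while the tightly bound histones used as controls stay put. In general, opening a specimen costs it its weakest attachments, and a robust control conceals the loss.

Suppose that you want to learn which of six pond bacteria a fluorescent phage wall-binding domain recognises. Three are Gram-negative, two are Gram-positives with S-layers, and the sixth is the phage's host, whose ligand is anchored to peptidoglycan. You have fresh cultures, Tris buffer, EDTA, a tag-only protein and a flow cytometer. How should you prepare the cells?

Reaching a buried target invites opening the layers above it, but anything shed from those layers will be scored as missing.

| Nuclear preparation | Bacterial staining |
|---|---|
| Lysis and washing | EDTA, if used for access |
| Loosely held YAP1 | Possible ligands in lipopolysaccharide or S-layers |
| Retained histones | The host's anchored ligand |
| Binding underestimated | Too few species recognised |

EDTA can abolish labelling by an S-layer homology domain, even on Escherichia coli, which lacks the usual ligand yet can label when untreated. Loss of surface ligands is the probable reason. For your domain, this is a suspicion to test. YAP1 needs crosslinking because its cells must be broken, whereas yours can simply be left intact.

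- Divide all six cultures, including those you expect to be negative.
- Stain in 50 mM Tris-HCl, pH 7.4, with and without 10 mM EDTA. Start with 0.16 µM probe for an hour, then wash twice.
- Run the tag-only control in both conditions.
- Define surface recognition from untreated cells. Report no detectable binding only when both portions are dark.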